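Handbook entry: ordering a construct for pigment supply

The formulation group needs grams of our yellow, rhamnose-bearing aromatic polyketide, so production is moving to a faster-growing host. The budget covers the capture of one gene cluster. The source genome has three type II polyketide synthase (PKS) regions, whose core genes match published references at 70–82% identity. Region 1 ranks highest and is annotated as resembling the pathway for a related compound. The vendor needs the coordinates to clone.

1. Settle the producer before ordering. Core similarity mainly reflects ancestry, so the right region may trail on every gene and lack the promising annotation.
2. Search the genome by tblastn with characterized rhamnose pathway enzymes. Complete genes grouped near a glycosyltransferase point to this particular product.
3. Provisionally credit the whole molecule to the region with those genes and a complete minimal PKS. Keeping region 1 for the backbone could waste the budget. Invoke two regions only if a function is missing or experiments require it, and leave ties unresolved.
4. Compare every region's expression in producing and nonproducing cultures, then knock out and complement the ketosynthase that tracks production. Check this yourself, because evidence for the location clue is thin and other labs' results are mixed.
5. Order the entire confirmed region and test it with and without a SARP activator, because a sufficient cluster can stay silent.
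6. Track N-acetylcysteine adducts (plus 163.03 or 161.01 Da), because they can hide product.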